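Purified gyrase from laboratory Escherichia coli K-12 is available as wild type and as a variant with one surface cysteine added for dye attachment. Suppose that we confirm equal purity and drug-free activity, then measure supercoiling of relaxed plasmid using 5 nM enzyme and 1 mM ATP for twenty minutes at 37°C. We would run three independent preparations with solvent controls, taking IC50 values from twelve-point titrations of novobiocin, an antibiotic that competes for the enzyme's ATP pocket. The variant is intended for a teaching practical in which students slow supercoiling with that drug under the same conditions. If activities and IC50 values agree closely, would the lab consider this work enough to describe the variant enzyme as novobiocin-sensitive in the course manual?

The manual would be describing a purified enzyme under the same conditions in which it was tested, so the measurement sits very close to the claim. Novobiocin binds the ATP pocket of GyrB, and inhibition of supercoiling is a standard readout for E. coli gyrase. Whole E. coli cells are fairly insensitive because of their outer membrane and efflux pumps, but neither is present in this reaction.

Competition with ATP does make the IC50 depend on the assay. With a Michaelis constant of a few tenths of a millimolar, 1 mM ATP should raise the apparent inhibition constant severalfold. Both enzymes face the same ATP concentration, however, and so will the students. That dependence cannot undermine the description.

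Tight binding deserves a moment's thought. Five nanomolar gyrase tetramer supplies about 10 nM drug-binding sites, so enzyme depletion of the drug could put a floor under the IC50 and hide a small difference in affinity. That would matter for a claim of identical binding constants. A resistant variant would still need much more drug, which a twelve-point titration would reveal. Similarly, a twenty-minute endpoint could shift the apparent IC50 if the uninhibited reaction finishes early, but matched activities keep the comparison fair, and the practical uses that same endpoint.

The added cysteine could in principle disturb folding or form unwanted disulphides. Equal purity, equal drug-free activity and matching inhibition across three independent preparations would show that nothing of consequence to this use has happened. The solvent controls exclude inhibition by the vehicle. The statement concerns the cysteine variant itself, which is exactly the material being tested.

Yes, I am confident that the lab would consider this enough. If the activities and IC50 values agree closely, go ahead as planned and describe the variant as novobiocin-sensitive in the course manual.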